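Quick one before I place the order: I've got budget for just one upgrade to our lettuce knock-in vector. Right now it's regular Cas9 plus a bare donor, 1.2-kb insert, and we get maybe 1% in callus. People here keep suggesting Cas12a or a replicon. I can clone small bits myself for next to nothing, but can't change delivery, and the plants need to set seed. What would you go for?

I'd spend it on a Cas9 fused to a 5' exonuclease, either herpes simplex UL12 or T7 exonuclease, ideally in an intron-rich Cas9 version. It promotes the end resection that homology-directed repair needs, and you keep your guide, donor and delivery. Gains can reach around tenfold, with heritable insertions, but lettuce is uncertain, so budget for less. Check Addgene before paying for synthesis, and copy an established fusion layout and linker.

The two suggestions you've had suit other situations better:

- Cas12a is my second choice, and my first if your Cas9 guide cuts poorly or far from the insertion point. Use temperature-tolerant LbCas12a (D156R), preferably with introns. Gains are often around two- to threefold, and you'd need a TTTV PAM and a newly validated guide.
- A replicon can give a big boost in callus, but Rep can impair regeneration. Fertile plants are possible, but I'd choose it only if your lettuce regenerates very easily.

Alongside the fusion, I'd do the cheap cloning yourself:

- Flank the donor with your guide's target site, including the PAM, so Cas9 releases it from the T-DNA. This often helps, though it also allows end-joining insertions.
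- Add a U6 promoter outside the right arm but inside those sites, reading back through the insert. It may raise knock-in a few-fold, possibly by opening the donor duplex. Placement matters: reading forward from the left end can do nothing. The better end in lettuce is uncertain, so try both if you can.
- Make sure the finished knock-in can't be recut, using silent PAM or seed changes if the insert doesn't disrupt the site.
- Aim for homology arms of 500 to 1,000 bp that match your cultivar, with the cut within about 10 bp of the insertion point.

Before a full run, compare the old vector with the fusion, using bare, released and released U6 donors, since gains may not multiply. Use a few hundred calli each, screened in pools, since 1% gives very few positives. Check both junctions with one primer outside each arm, then retest individual shoots because callus is often chimeric. Take several independent lines to seed, and sequence the whole insertion in progeny that have lost the T-DNA.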